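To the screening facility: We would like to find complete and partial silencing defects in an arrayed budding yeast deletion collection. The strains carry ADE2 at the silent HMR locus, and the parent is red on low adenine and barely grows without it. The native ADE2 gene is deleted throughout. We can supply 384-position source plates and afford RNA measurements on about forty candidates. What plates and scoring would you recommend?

Expression from the normal gene would ordinarily be the first concern, but you have removed that copy.

We would concentrate on how you recognise a partial hit. In a genome-wide collection, a visible trait several steps from transcription is exposed to many unrelated disturbances. Even if each is small, together they can crowd the intermediate scores.

Your obvious visible trait is red pigment. In fission yeast with pericentromeric ade6+, pink colonies are a weak source of silencing mutants, probably because deletions often change pigmentation by other routes. Growth without adenine does about as well as colour for strong defects there, and is about fourfold richer in known genes among intermediates. That evidence is narrow and the explanation untested, so for your organism and locus we can only suspect that pinks would waste many of your forty places.

We suggest settling it with both media. We would pin in quadruplicate on adenine-free and low-adenine plates, including the parent and known strong and mild mutants, and read growth when the mild control pulls clear of the parent. Each readout would be graded independently into four classes. For every class, we would divide known silencing genes by total strains.

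If the pattern carries over, intermediate growth should give the higher fraction. In that case, take every strain in the best two growth classes, without demanding a colour change or setting aside places for pinks, and check that known mild mutants are included before ordering the RNA work.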